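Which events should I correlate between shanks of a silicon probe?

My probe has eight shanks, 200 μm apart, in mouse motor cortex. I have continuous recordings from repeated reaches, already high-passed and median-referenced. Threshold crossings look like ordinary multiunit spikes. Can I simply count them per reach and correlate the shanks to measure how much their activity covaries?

Those counts could exaggerate covariation. Median referencing leaves background that neighbouring shanks share, which can produce simultaneous, spike-shaped crossings.

Whiten first. Eigendecompose the channel covariance into EΛEᵀ and multiply the voltages by E(Λ + εI)^(−1/2)Eᵀ, where ε stabilizes tiny eigenvalues. Flag events beyond 3σ, then rebuild that matrix from the unwhitened data with those events omitted. Apply it throughout and start detection at −6σ.

Support is thin and comes from monkey arrays, so check that between-shank coincidences within ±0.5 ms approach chance (partner's rate × 1 ms) without rates collapsing. Real submillisecond synchrony may be distorted.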